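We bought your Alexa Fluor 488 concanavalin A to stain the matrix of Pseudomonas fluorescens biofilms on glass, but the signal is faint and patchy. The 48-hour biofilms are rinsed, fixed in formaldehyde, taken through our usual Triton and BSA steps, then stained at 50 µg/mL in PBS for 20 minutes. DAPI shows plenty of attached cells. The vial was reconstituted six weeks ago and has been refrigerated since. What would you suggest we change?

I would first drop the Triton and BSA steps and stain before fixing. The matrix is extracellular, so it needs no permeabilization, and formaldehyde fixes polysaccharides poorly. Detergent and repeated washes can therefore remove it while leaving the attached cells you see with DAPI. BSA can also carry glycoprotein contaminants that bind concanavalin A.

For the next attempt:

- Rinse once, gently, in 10 mM HEPES and 150 mM NaCl at pH 7.2, with 1 mM calcium chloride and 0.1 mM manganese chloride. The lectin needs both metals, which can precipitate in PBS.
- Spin the stock at about 10,000 × g for five minutes to remove aggregates.
- Stain at 100 µg/mL in the same buffer for 30 minutes in the dark.
- Rinse twice and image wet, fixing afterward if necessary. Always leave a little liquid over the biofilm, since draining can tear or collapse it.

Run this beside your current protocol and a third coverslip that gets the new staining conditions after your usual fixation, Triton and BSA. If only the unprocessed biofilm is bright, the processing was responsible. If both new versions improve, it was the staining conditions.

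If all three stay faint, there are two other likely causes:

- Your strain may make little that concanavalin A recognizes. It binds alpha-linked mannose and glucose, whereas some P. fluorescens matrices are rich in cellulose, other polysaccharides or protein. Try calcofluor white for cellulose (without DAPI, which shares its channel), wheat germ agglutinin for N-acetylglucosamine polymers, or SYPRO Ruby for protein.
- The stock may have lost activity over six weeks. Test it on baker's yeast, which should show bright outlines. If it fails, replace it and keep single-use aliquots at −20 °C in the dark.

Once you have signal, check that preincubating the lectin with 200 mM methyl alpha-mannoside suppresses it. Some patchiness is normal, because the matrix tends to concentrate around microcolonies.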